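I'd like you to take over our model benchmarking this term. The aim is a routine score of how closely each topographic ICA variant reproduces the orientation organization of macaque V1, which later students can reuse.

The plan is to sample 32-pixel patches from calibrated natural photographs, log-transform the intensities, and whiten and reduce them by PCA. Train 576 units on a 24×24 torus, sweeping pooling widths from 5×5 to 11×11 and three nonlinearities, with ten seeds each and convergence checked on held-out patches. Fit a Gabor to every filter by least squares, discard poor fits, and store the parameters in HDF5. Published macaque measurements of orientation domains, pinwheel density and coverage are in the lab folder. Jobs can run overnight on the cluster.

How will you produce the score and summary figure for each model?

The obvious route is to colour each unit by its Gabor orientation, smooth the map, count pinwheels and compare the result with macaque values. But can the grid stand in for cortex? That feels safe because both are sheets with similarly tuned neighbours. Cortex, however, is smoothly retinotopic, so its domains should also exist in visual space. Topographic ICA groups units by energy correlations, with nothing enforcing global retinotopy. Distant clusters can view one location with orthogonal orientations, so handsome grid domains may dissolve in the image while coverage stays excellent.

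The score should therefore use fitted Gabor centres. Average the cosine of twice the orientation difference between nearest neighbours in the patch, and rank it against 10,000 shuffles of orientation among those centres. Compare macaque spacing and pinwheels only where clustering exceeds chance. The figure should show the unsmoothed visual-space map, the grid for comparison, and each seed against its null.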